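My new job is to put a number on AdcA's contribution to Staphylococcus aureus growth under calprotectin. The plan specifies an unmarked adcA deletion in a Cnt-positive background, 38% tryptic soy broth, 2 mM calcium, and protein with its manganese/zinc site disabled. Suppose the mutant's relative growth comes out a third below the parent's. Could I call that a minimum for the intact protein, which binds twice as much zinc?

Calling it a minimum assumes that the two proteins differ only in strength. But they also differ in what they capture. When a binder is made more selective, the substances it no longer takes stay in solution, where they can have effects of their own. The two results needn't lie on one scale.

In my wells, those substances would be manganese and ferrous iron. A cell without AdcA relies on Cnt and its broad-spectrum metallophore, and the spare metals probably obstruct that route, though the mechanism is only inferred. The weaker zinc binder can thus give the larger defect. My supposed minimum of a third could correspond to no detectable defect with intact protein.

So I can't claim a lower bound. The variant creates a different metal environment, and the number I've been asked for has to come from wild-type calprotectin. I'll hold added manganese and zinc at 1 µM each and titrate the protein until the parent is strongly inhibited. With R as blank-corrected density with protein over density without, I'll report 1 − R(mutant)/R(parent) for each dose, keeping any variant figures separate.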